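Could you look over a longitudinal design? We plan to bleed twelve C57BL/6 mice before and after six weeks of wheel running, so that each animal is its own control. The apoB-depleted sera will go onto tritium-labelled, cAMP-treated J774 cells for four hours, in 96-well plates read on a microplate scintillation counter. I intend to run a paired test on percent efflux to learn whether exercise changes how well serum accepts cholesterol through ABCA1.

A paired test on those totals would credit ABCA1 with changes in efflux that mostly occurs without stimulation. With this serum and these cells, cAMP contributes two percentage points or less, roughly a fifth of the total at best. Pairing the bleeds does not separate out that portion, which could shift while the totals look steady.

Give each bleed six wells, three pretreated for 16-18 hours with 0.3 mM cpt-cAMP and three without it. Keep both bleeds from a mouse on one plate, with serum-free blanks and lipid-free apoA-I in both conditions. Efflux to apoA-I should climb severalfold with cAMP. If it hardly moves, fix the cells or induction first.

Calculate 100 × medium counts / (medium + cell counts), and remove the matching blank. For each bleed, subtract the untreated mean from the treated mean, retaining negative values. This increment is your ABCA1 proxy. Use a pilot to confirm that your wells and animals can resolve a fraction of a point.

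Then run the paired test on the before and after increments, and present both totals beside them.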